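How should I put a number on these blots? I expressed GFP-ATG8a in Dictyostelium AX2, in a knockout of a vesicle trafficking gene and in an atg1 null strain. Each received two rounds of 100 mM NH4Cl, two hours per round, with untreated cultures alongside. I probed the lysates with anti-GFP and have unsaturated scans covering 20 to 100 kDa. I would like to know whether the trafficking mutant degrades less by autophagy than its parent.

Most people would score free GFP near 27 kDa, and here that is correct. It can mislead with tandem RFP-GFP-ATG8a, which in NH4Cl-treated Dictyostelium can leave a joined RFP-GFP product near 54 kDa and no detectable free GFP. Your reporter carries only GFP, so that product cannot form.

Subtract background and calculate free GFP / (free GFP + full-length GFP-ATG8a) for each lane. Confirm that the atg1 null scores well below AX2, then compare identically treated cultures. A reproducibly lower fraction in your knockout supports reduced autophagic degradation.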